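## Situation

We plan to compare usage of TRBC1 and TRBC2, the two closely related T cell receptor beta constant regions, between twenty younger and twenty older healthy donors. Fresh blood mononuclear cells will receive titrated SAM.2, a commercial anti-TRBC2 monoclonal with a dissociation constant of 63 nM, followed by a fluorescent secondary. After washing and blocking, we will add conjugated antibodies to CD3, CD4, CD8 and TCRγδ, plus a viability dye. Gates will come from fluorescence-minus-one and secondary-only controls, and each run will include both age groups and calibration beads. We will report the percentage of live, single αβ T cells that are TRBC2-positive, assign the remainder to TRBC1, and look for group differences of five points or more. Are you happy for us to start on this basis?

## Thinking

Let's start from what makes a cell count as TRBC2-positive. It has to express TRBC2, display enough receptor, bind SAM.2, and keep it through the secondary, washes, blocking and surface stain. A cell that fails at any later step gets written down as TRBC1, so lost signal becomes a biological result.

Would much be lost? At 63 nM this is a fairly weak antibody. Assuming a typical association rate, a single arm lets go within seconds to minutes. Two-armed binding and secondary crosslinking could hold it much longer, but that rescue depends on receptor density, so cells with fewer receptors should fade disproportionately, though labs have had mixed results on whether SAM.2 really misses TRBC2 cells. Titration optimizes the initial binding, but cannot stop dissociation once free antibody is gone.

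If both groups lost the same fraction, the comparison might survive. However, I know from immunology that older donors tend to carry more differentiated effector and memory cells, which can display less receptor than naive cells. If sixty percent of cells truly use TRBC2, missing an extra one in twelve in older donors creates your whole five-point difference. That is a risk, but a plausible one.

Would your controls reveal it? Fluorescence-minus-one and secondary-only tubes show where negative cells sit, without showing whether positive cells have joined them. Beads and mixed runs deal with instrument and batch effects, so I can drop those worries, but this bias travels with the donor. Contamination by γδ or dead cells is already gated out. Clonal expansions could shift the ratio, though that would be a real change in usage.

What remains is that nothing verifies the remainder. Since each αβ cell should carry one constant region or the other, staining both would expose missed cells as double negatives.

So I wouldn't start yet, and I'm fairly confident about that. Add a conjugated anti-TRBC1 antibody, such as JOVI.1, after blocking, and pilot the panel on a few donors of each age. Proceed, counting both populations directly, once double-negative and double-positive cells together sit well below five percent in both groups.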